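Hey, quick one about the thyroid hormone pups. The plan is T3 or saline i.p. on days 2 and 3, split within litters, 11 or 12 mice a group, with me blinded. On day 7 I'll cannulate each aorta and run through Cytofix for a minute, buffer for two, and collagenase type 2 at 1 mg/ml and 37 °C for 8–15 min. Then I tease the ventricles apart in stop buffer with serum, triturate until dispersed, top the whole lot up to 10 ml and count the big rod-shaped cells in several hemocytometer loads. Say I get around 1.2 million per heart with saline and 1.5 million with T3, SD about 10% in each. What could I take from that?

The obvious reading is that T3 leaves the pups with about 25% more ventricular cardiomyocytes by day 7. With those SDs and group sizes, the gap of 300,000 cells is roughly five standard errors, so it is well beyond sampling noise, and blinding and splitting within litters protect the comparison.

What could undo it is unequal recovery, if T3 changed the matrix so that collagenase freed cells more easily. To create the whole effect, though, the saline hearts would have to yield a fifth less of their myocytes than the treated ones, consistently. That can happen when you collect only the cells released by a partial digest, or lose some in filters and spins. You're perfusing enzyme through the coronaries, dispersing the ventricles to an endpoint and sampling the entire suspension, so there is no discarded fraction to hide those cells. A fifth of a ventricle left undigested would be visible as chunks and clumps. The brief fixation also helps the rods survive trituration, so there is little reason to expect selective breakage on that scale.

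The straightforward reading holds. You could say that T3 on days 2 and 3 increases cardiomyocyte number by about a quarter at day 7. Because you count whole cells, binucleation doesn't inflate that figure. Extra division is the natural explanation, and EdU labelling with a cytokinesis marker would be the next step for distinguishing it from improved survival.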